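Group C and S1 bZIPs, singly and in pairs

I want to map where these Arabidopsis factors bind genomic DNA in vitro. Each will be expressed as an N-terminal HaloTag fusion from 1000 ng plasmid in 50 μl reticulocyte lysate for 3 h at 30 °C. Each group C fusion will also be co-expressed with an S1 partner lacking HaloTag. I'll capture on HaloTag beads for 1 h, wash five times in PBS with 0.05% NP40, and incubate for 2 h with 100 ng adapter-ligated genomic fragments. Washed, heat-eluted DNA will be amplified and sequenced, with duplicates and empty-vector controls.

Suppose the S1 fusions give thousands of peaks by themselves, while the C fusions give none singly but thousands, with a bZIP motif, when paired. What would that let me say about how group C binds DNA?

A bZIP binds DNA as a dimer, with the leucine zippers holding two basic regions against adjacent half-sites. In your assay, only the HaloTag fusion is anchored to the beads, and the lysate is washed away before DNA is added. A fusion expressed alone therefore reports what it can bind without another plant partner. In a paired reaction, S1 is retained through its association with the tagged C protein, while free S1 homodimers wash out.

An empty peak list could simply mean that a fusion was poorly expressed or inactive. Here, however, the same C constructs recover thousands of motif-bearing sites when S1 is supplied, so they can be made, captured and assembled into working complexes. The S1 fusions also show that the assay detects bZIPs expressed singly. General assay failure or a dead construct would not explain that pattern.

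You could therefore say that, under these conditions, group C proteins show no detectable sequence-specific binding on their own but bind DNA as heterodimers with S1 partners, whereas S1 proteins can bind alone, presumably as homodimers. The paired peaks map the C/S1 sites, and comparing them with the S1-only peaks will show whether pairing changes sequence preference.

The result does not distinguish poor C homodimer formation from weak DNA binding by those homodimers, and other partners or modifications could matter in the plant. Your supported conclusion is that group C binding in vitro depends on heterodimerisation.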